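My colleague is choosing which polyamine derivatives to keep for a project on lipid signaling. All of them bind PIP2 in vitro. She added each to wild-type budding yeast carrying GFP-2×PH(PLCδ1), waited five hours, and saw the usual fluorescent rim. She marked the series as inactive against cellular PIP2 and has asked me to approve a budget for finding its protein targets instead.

The budget depends on an exclusion that these pictures cannot support. Even neomycin, which disturbs PIP2 signaling, can leave the rim intact. The likely explanation is that the tightly bound sensor protects its lipid, although this is an inference from one compound.

Before redirecting the project, she should repeat the test in cells with less PIP2 to spare. She can grow reporter strains in raffinose and induce myristoylated PI3K p110α with 2% galactose for five hours, with and without each derivative. Kinase-dead p110α provides the comparison. Active enzyme alone must remove only part of the labeling, which rules out the much stronger CAAX version. She should count over 100 cells per condition on at least three occasions.

She also needs dilution spots of probe-free strains on glucose and galactose, using soluble p110α, which is harmless alone, and tolerated compound doses.

I would keep any derivative that reduces both labeling and growth more with active enzyme than with dead enzyme on the same medium. A total PIP2 measurement can then separate sequestration from depletion. The protein search should wait for those answers.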